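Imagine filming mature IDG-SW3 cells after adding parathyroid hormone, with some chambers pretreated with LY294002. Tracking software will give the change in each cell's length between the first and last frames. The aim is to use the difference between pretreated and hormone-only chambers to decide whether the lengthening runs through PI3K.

Start with what produces that difference. As a rough model, write a drug's block as B = K × S + O. Here K is the response's dependence on PI3K, S is how fully the drug suppresses PI3K over the whole film, and O is its effect through other targets.

One drug supplies one B and three unknowns. A large B could come entirely from O, while a zero could come from a small S. The ambiguity matters here, because LY294002 blocks elongation in these cells and wortmannin, aimed at the same kinase, does not.

To deal with O, use both drugs in separate chambers. Unrelated molecules share K but are less likely to share O. Titrate LY294002 as high as 25 µM and wortmannin as high as 1 µM.

To deal with S, replenish wortmannin and assay phospho-Akt near the first and last frames, adjusting doses until both drugs keep it suppressed. With S near 1, each block is about K + O.

A large K must now show up under both treatments. So if LY294002 alone blocks lengthening, suspect its O term, and if both block it, conclude that PI3K is required.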